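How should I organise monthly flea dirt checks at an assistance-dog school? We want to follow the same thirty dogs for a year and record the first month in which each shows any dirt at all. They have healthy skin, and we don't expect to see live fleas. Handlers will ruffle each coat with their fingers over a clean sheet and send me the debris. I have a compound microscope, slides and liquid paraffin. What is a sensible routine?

The usual routine is to mount everything in paraffin, but that risks recording first traces late. In brushings like yours, wet blotting paper reads positive more often, mainly with light contamination. Among dogs positive by either test on halved samples, expect paper to flag about nine in ten and microscopy about half.

Have handlers brush the whole body vigorously, then remove hair and bloody crusts. Scatter debris on folded white blotting paper (37 × 100 mm), add three drops of sterile water and let it dry for ten minutes. Tap off the debris and look for reddish halos.

Extra positives could be crust blood, so begin with halved samples, read blind. Scan one half in paraffin at ×40. Inspect the paper half at ×40 before wetting, marking crusts and dark red commas or round particles. Halos from those particles indicate dirt, crust halos are false, and unmarked ones are inconclusive. Check paper-only dogs for scratches.

Splitting lowers each test's chance of catching a trace, so it isn't necessarily better than one whole-sample test. If the extra halos prove to be dirt, try both tests on halves first and log either positive.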